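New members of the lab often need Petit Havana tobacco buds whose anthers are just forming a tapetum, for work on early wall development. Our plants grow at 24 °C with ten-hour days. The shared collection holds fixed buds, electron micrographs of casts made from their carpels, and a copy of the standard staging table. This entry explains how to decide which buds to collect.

1. Section buds whose carpels were imaged, and score the anthers independently of the carpels in each. The table implies that unfused carpels precede the tapetum, but closure is so slow that, under short days, the inner tapetum leads fusion by about two days.
2. Give inner and outer tapetum their own columns, because they arise at different times. Nearly meeting tips usually accompany the inner layer alone, while barely arching carpels may precede both.
3. Verify fusion in the sections, since a cast can look sealed while two epidermises persist.
4. Measure each pistil, using sections below 3 mm, so that both organs share one continuous scale.
5. Graph all scores against that length. Include buds that contradict the table, because they reveal which outward features span the event and cannot predict it.
6. Collect within the length range where the inner tapetum first appears. Begin looking around half a millimeter, but treat that as a thinly supported guide from another cultivar. Repeat these steps whenever genotype or lighting changes, since the timing can shift substantially.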